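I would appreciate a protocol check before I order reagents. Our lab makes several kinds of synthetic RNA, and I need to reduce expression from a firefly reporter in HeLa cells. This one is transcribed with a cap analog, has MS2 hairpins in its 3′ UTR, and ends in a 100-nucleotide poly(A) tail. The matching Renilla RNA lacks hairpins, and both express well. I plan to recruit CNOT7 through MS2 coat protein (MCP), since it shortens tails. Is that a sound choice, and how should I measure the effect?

Your choice is sound, so go ahead with MCP-CNOT7. Reasoning from an enzyme's substrate causes trouble when the target is circular and people discard tail or cap factors because it has no ends. That loses strong repressors, including CNOT7 and DCP1A. Your reporter has a cap and a poly(A) tail, so it is an ordinary linear mRNA, and recruiting a deadenylase is a standard way to repress it.

1. Prepare MCP-CNOT7 and a neutral fusion, such as Flag-MCP, as capped, tailed mRNAs. Also make a firefly reporter without hairpins. Check the integrity of each RNA by electrophoresis. Do not treat them with RNase R, which digests linear RNA.

2. Seed a 96-well plate the day before transfection so that the cells are growing and evenly spread.

3. Transfect effector, firefly and Renilla RNAs together. A reasonable starting mixture is 75 ng, 12.5 ng and 12.5 ng per well. Pair each fusion with each firefly reporter in replicate wells, and leave some wells untransfected for background.

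4. Read both luciferases at several times, such as 6, 12 and 24 hours. The effector needs time to accumulate, while linear reporter mRNA is fairly short-lived.

5. Subtract background and calculate firefly/Renilla for each well. Divide the mean ratio with CNOT7 by the mean ratio with Flag-MCP for the same reporter and time. This is the fraction of output remaining.

6. Confirm that the hairpin-free reporter gives a value near one and that raw Renilla is steady. If Renilla falls, lower the effector dose.

7. Repeat on separate days, and use the lowest dose that gives the repression you need.

If you also want to claim that the RNA was degraded or its tail shortened, add RT-qPCR or a tail-length assay. For reduced expression alone, the normalized luciferase result answers your question.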